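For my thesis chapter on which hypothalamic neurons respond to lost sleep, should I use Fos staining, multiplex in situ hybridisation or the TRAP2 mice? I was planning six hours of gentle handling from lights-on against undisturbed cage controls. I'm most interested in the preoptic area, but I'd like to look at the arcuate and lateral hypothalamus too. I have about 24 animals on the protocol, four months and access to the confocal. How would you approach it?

I'd use multiplex in situ hybridisation, because it identifies the responding cells, whose peptide markers often stain poorly. Pair Fos with Gal and Slc32a1 in the preoptic area, Agrp and Pomc in the arcuate, and Hcrt and Pmch laterally.

Use six deprived mice, six time-matched controls and six allowed two hours of recovery sleep, since sleep-active preoptic neurons may show best then. That leaves six for piloting and recovery controls. Habituate everyone, collect brains promptly because Fos RNA changes within minutes, and cut 14 to 16 micrometre fresh-frozen sections for RNAscope. Count blind, treating each mouse as one replicate.

Deprived mice can lose weight despite free chow, so arcuate and lateral Fos could reflect hunger or rebound feeding. This varies between labs, so pilot intake and weight against same-hour baselines. If weight falls, use five per group, adding undisturbed mice fasted to a similar loss, and check they sleep. If intake rises, match it.

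Fos immunostaining is the cheaper fallback for regional mapping. TRAP2 is worthwhile only if you need to manipulate the cells later, and breeding could consume your four months.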